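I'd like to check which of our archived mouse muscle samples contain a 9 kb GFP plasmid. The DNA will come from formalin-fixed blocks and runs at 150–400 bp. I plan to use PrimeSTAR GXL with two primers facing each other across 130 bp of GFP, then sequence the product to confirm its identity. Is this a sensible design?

Your DNA is only a few hundred bases long, and that settles the design. On intact 8–11 kb circles, this enzyme and primer spacing give a second product covering the whole plasmid plus the overlap, which is useful for complete sequencing. Your extracts have no full-length template to support it, and outward primers wouldn't recover the whole circle either.

A short amplicon suits fragmented material and answers your detection question. Go ahead with your usual positive and negative controls, expect only the 130 bp band, and sequence it as planned.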